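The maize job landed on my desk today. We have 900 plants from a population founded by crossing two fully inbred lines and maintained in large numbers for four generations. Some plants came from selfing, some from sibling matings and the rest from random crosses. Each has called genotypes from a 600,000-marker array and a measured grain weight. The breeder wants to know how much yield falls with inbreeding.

Two inbred founders mean that every segregating allele, barring new mutations, started at one-half frequency. When harmful recessives are rare, chance homozygosity at common SNPs shrinks the slope on the frequency-based estimator F_UNI, and I would use long runs of homozygosity instead. Here the recessives are common, so marker homozygosity carries real signal. I'll calculate F_UNI with PLINK's `--ibc` as usual and regress grain weight on it, allowing for family and field block. Evidence comparing these estimators is mixed, so I'll also check whether a runs-based coefficient adds anything.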